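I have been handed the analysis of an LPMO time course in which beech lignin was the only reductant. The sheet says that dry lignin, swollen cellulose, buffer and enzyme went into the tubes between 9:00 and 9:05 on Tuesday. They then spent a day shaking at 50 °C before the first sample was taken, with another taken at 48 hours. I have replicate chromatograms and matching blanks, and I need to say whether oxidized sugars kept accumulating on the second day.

Does that first warm day worry me? It would if lignin and cellulose had spent it waiting for enzyme, which can depress the yield when lignin is the sole donor. Here the enzyme was present from the start, so the day was simply reaction time.

I will subtract the matching blanks as usual and compare oxidized peak areas at 24 and 48 hours against replicate scatter. Reports on delayed enzyme addition are few and conflicting, so if we ever introduce a delay, I will check it against fresh assembly.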